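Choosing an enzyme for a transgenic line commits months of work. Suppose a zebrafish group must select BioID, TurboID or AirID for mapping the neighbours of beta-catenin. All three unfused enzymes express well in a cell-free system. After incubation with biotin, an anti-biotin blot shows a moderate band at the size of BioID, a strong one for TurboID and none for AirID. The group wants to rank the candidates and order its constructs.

These data cannot support a ranking. Self-labelling depends on accessible lysines as well as catalysis, and free AirID remains undetectably labelled even when active. Eliminating it now could remove a suitable candidate. The behaviour is not widely documented, but it can be checked by offering AirID an AviTag substrate with biotin and ATP, beside a no-enzyme control. That assay should not decide the ranking either, since it measures only catalysis and TurboID may fail it.

The proper basis for selection is labelling of a known partner. Fuse each enzyme to beta-catenin and mix it with the cytoplasmic domain of E-cadherin for one hour at 26 °C. Add 500 nM biotin, starting with one hour of labelling for TurboID, three for AirID and sixteen for BioID. Include each free enzyme, a non-binding protein and a no-template reaction, which reveals endogenous biotinylated bands.

Prefer a construct that labels cadherin clearly while its controls stay near background. AirID fusions can themselves carry biotin, so make sure that fusion and partner separate on the gel.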